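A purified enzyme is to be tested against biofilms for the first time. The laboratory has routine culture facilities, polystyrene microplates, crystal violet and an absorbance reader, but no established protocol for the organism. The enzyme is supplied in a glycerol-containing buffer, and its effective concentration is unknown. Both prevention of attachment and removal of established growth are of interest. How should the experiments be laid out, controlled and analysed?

Establish a reproducible biofilm first, then test prevention and removal on separate plates. Dilute an overnight culture 1:100, use 150 µL per well, and compare two or three media at 24 and 48 hours without shaking. Aim for a corrected crystal violet reading around 0.5 to 2.

- For prevention, add enzyme with the inoculum, starting with tenfold steps from 0.01 to 100 µg/mL. Read OD600 before washing to detect growth inhibition, and include a two-hour plate for initial attachment.
- For removal, rinse established biofilms and apply the same doses for 2 and 24 hours in a buffer that suits the enzyme.
- Keep glycerol and buffer equal at every dose, since glycerol can alter biofilm formation. Include untreated, vehicle and heat-inactivated enzyme controls, plus sterile wells with vehicle alone and with each enzyme dose.

Rinse gently twice, dry, and stain with 200 µL of 0.1% crystal violet for 15 minutes. Rinse, dry, dissolve in 200 µL of 30% acetic acid and read at 590 nm. Fill the outer wells with water during growth to limit evaporation.

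Run four wells per condition on three separate days. Subtract the sterile vehicle blank from all groups, express results relative to vehicle, and treat each day as one replicate. Report the sterile enzyme wells separately, since protein can leave more stain without bacteria than with them, and subtracting that can create false inhibition. Retest the active range in twofold steps to fit an EC50, adding viable counts of attached cells if the enzyme background rivals the effect or if killing matters, since crystal violet does not measure viability.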